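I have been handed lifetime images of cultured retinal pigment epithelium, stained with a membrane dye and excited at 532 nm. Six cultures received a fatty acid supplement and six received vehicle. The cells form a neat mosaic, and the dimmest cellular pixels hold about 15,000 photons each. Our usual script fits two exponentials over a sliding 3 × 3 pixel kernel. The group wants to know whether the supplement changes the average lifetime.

Does the mosaic call for summing each cell's photons before fitting? That matters in dim retinal recordings, where kernel fits can return shorter lifetimes than whole-cell fits, possibly because too few late photons arrive to define the slow tail. But nine of my pixels already supply at least 135,000 photons. The tail is well sampled, and at such counts the two approaches should converge. Segmentation would add work without helping me compare culture averages.

I will run the usual script with identical settings on all twelve cultures. For each kernel I will calculate τm = a₁τ₁ + a₂τ₂, with the amplitudes summing to one, and then average over the cell-covered area. That gives six values per condition, from which I will report the difference and its confidence interval.

Experience with low-count bias varies between labs, so anyone repeating this should check their own decays. My routine look at the residuals, including the late bins, will cover that. The kernel analysis goes ahead today.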